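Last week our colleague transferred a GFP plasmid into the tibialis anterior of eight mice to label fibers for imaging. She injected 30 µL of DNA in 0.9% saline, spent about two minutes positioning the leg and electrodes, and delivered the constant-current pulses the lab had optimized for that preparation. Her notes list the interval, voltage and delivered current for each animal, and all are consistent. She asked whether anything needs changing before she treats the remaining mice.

The one detail worth a second look is the two minutes spent positioning. Such a pause is costly when DNA is injected in a nonionic carrier, such as isotonic sucrose. That carrier lowers local conductance, so a fixed current produces a higher voltage and a stronger field. In living mouse muscle, the reduction fades substantially within a minute and is gone by about five, so the pulses should follow the injection at once.

Her DNA, however, was in saline. Saline brings its own ions and tends to raise the conductance of muscle, so there was no brief period of low conductance for her to miss. The current had also been chosen for this preparation, which means that the effect of the saline is already allowed for. Hurrying would recover no lost field and might make her placement less accurate.

She should treat the remaining mice in the same way, keeping the volume, electrode spacing, interval and current unchanged and continuing to log the readings. The procedure is sound as it stands.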